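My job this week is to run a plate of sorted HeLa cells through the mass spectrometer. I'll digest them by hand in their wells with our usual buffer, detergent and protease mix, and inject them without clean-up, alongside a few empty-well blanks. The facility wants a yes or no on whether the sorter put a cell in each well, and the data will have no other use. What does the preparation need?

Our mix has no reducing agent, which gives me a moment's pause. In manual one-well digests of single HeLa cells, that means cysteine peptides won't show up. If I were after depth, I would add dithiothreitol (DTT), skip alkylation, acidify and cool the digests, and search with cysteine unmodified. That brings those peptides back, along with roughly a fifth more precursors in all. I'd also try the mix both ways, since the payoff isn't the same in every lab.

But all I have to deliver is whether each well received a cell. The ordinary mix already yields thousands of proteins from one HeLa cell, which is ample for telling an occupied well from a blank. Extra peptides would lengthen the identification lists without changing any of my answers, and nobody will be mining these files for coverage later.

So there is no recipe to develop here. I'll use the usual mix without DTT, compare each well with the blanks, and send the facility its map of occupied wells.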